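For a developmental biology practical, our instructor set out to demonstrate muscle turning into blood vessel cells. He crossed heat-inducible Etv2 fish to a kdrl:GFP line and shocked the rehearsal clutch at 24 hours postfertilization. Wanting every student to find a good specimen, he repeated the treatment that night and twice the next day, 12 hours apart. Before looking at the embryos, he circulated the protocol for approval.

Use one shock for the class, at 24 hours, for 30 minutes at 38.5°C. That should give conspicuous ectopic GFP at 72 hours, whereas the rehearsal embryos will probably show next to none. The repeats were meant as insurance, but Etv2 does its normal job in a short burst, and driving it repeatedly can eliminate even the reporter of a gene it directly activates.

Rehearse again with groups receiving one, two and four shocks, keeping the starting and viewing ages identical. Include equally heated siblings without the Etv2 transgene to separate its effects from heat injury. Count green trunk fibers, and look for faint intersomitic vessels and swelling around the heart. This is worth a clutch, since the effect is known only qualitatively and its cause is unsettled. The handout should also explain that proving conversion takes lineage labels and perfusion.

If the course adds human cell cultures, include several days of constant ETV2 induction, with and without a period off inducer, because those cells can convert during sustained expression.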